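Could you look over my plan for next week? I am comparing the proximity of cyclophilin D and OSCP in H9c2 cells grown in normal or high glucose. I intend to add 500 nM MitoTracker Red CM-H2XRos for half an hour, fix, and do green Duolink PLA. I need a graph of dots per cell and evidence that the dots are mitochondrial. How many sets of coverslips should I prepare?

Prepare two per condition and process them together. That dye can reduce PLA counts, and because uptake depends on membrane potential, your groups may lose unequal shares. Keep one set and its negative controls free of MitoTracker, and take your graph entirely from these. Stain the other to show location in single planes and measure mitochondrial content. If potential differs, measure content by immunofluorescence on extra coverslips. The size of the loss is poorly documented, so if you want to know it, compare identically imaged stained and unstained coverslips in each condition.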